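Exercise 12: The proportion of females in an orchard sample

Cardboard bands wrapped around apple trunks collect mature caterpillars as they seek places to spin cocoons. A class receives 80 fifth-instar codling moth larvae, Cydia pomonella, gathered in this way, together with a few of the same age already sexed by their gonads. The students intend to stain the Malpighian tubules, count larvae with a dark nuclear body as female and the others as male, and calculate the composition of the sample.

The dark body is sex chromatin, an aggregate of W chromosome copies. Before treating its absence as evidence of a male, consider whether females of the species display it at the stage in hand. In some tortricids it becomes hard to see as ploidy rises. Fifth-instar females of *Lobesia botrana* may show a tiny body or none, and those of *Grapholita molesta* show a relatively small one. Such cases call for younger larvae or inspection of the gonads.

The present sample is *Cydia pomonella*, in which the body remains large and single even at high ploidy. Mature larvae are therefore suitable, and the students' plan is sound.

1. Open each larva in saline and transfer a length of Malpighian tubule to a numbered slide.
2. Apply Carnoy fixative briefly, stain with 1.5% lactic acetic orcein, and add a coverslip.
3. Prepare the larvae of known sex in the same way and view them first. These routine controls show that the stain is working and that the local population matches the species description, which rests on limited material.
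4. Examine many intact nuclei in every sample. Enter the animal as female when the body is consistently present and as male when it is consistently absent.
5. Remake any torn or poorly stained preparation from the remaining tubules. Enter an animal as undetermined only if no readable slide can be obtained.
6. Calculate the female fraction as F/80, where F is the number of females. Should U animals remain undetermined, give F/80 and (F+U)/80 as the lower and upper limits.

The result needs no adjustment for hidden females, and the sample needs no further rearing. Where the body stays this conspicuous, a well-prepared negative can be read as male.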